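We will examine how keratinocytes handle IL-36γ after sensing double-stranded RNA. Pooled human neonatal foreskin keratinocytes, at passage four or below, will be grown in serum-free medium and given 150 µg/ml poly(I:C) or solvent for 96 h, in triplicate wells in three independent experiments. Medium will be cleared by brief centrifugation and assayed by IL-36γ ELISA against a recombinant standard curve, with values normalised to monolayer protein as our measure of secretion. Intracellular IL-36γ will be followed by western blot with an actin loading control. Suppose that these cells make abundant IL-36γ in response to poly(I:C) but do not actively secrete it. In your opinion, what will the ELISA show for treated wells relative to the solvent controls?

I start by picturing a keratinocyte as the poly(I:C) arrives. Within minutes to hours it takes the RNA into endosomes, TLR3 signals, and interferon and inflammatory genes switch on. IL-36γ accumulates in the cytosol, since it has no signal peptide. But 150 µg/ml is a heavy dose, and the stimulus is not removed. The same sensing pathways engage caspases and cell death, to which primary keratinocytes are susceptible. Over the following days I expect many cells to round up, detach and rupture. Even those dying tidily by apoptosis will eventually leak, because there are no professional phagocytes to clear them.

Their IL-36γ then enters the medium. A brief spin removes cells and debris but leaves soluble cytokine, and the ELISA cannot tell how it got out. Would enough escape to matter? Solvent cells contain little IL-36γ and mostly remain intact. If treatment raised the content roughly twentyfold and just a tenth of the cells lysed, they would release twice the entire content of a control monolayer. Losses of that size or greater seem likely by 96 hours.

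I also notice that the dead cells leave the denominator. If monolayer protein halves, apparent secretion doubles again. The western would not warn me, because it samples the attached survivors, and equal actin loading conceals how many cells were lost.

So I expect the ELISA to read clearly higher in treated wells, probably severalfold or more, even with no active secretion. To distinguish secretion from leakage, I would sample at about 6, 12, 24 and 48 hours, include lower doses, and measure LDH release and membrane-impermeant dye uptake alongside. I would express both IL-36γ and LDH as fractions of their totals in medium plus cells. Only cytokine release that precedes or clearly exceeds leakage would support active secretion.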